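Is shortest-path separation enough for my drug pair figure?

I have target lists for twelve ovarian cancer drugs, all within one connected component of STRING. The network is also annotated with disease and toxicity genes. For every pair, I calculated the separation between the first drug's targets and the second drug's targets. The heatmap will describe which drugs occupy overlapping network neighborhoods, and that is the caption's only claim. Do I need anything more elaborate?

Numbers like yours come from finding each target's nearest neighbor in the other drug's set, averaging those path lengths, and comparing the result with the distances inside each set. They describe how two sets sit on a graph, which is what your caption claims, so go ahead.

Trouble arises when people pool a pair's targets and interpret nearness to toxicity genes as danger. Synergistic pairs without warnings tend to be closer than antagonistic, flagged pairs to toxicity and disease genes alike. For that question, network propagation followed by enrichment distinguishes the signals better, although cardiotoxicity and neurotoxicity can stay reversed. Your distances run from one drug to another, and the toxicity annotations enter neither the calculation nor the conclusion.

Use s = d_AB − (d_AA + d_BB)/2, where d_AB is the mean nearest-neighbor distance between sets and the other terms are those within sets. Negative values indicate overlapping neighborhoods, and positive values indicate separated ones. Center the color scale on zero, and report the STRING version, edge threshold, and target counts.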